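A little anhydrotetracycline keeps a transport protein switched on in suitably engineered malaria parasites. Removing it should reveal the protein's importance. However, transport may be defective even with the switch on, possibly because production never fully recovers, so switching off changes little.

Freshly crushed rock serves as the blank when chemists extract weathering products. It can release more than weathered rock, probably from newly broken surfaces, so subtracting it hides real products. Each reference already shows the change under investigation.

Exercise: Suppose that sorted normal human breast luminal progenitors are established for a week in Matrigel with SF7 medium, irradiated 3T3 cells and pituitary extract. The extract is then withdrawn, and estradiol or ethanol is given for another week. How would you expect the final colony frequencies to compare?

Solution: Something active remains in the reference wells throughout, and whatever it accomplishes is lost from the comparison. The 3T3 cells correspond to the engineering or the crushing, so expect a deceptively small difference. Its size must be learned by experiment. Fibroblasts can almost double progenitor frequency, and estradiol may add just 13% or so, probably through masking.

To reveal a possible doubling, culture 50,000 progenitors per 50 µL gel, where they can persist without feeders. Not all labs agree, so compare both arms with input. Test PGR, GREB1, H19 and ESR1 at 24 hours, and consider a day-seven sample. PGR usually climbs, but do not dismiss cultures on flat PGR and TFF1 alone.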